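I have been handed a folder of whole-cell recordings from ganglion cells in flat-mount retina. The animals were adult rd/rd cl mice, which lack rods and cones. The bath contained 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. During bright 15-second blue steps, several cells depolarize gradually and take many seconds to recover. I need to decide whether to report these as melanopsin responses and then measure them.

My first question is whether anything upstream could still signal light. With working cones, this mixture can leave some transmission to OFF bipolar cells, probably through kainate receptors containing GluK1. Light then withdraws a little excitation, so a ganglion cell sits below baseline during the step and may burst afterward. Labs differ on seeing this, so in a normal retina I would check by recording voltage before and after 1 μM ACET.

These mice have no rods or cones, however. There is no photoreceptor glutamate release for light to interrupt, so that route is absent and another antagonist would settle nothing. I can use the recordings as they are.

I will subtract baseline from the lower voltage envelope over each step's last five seconds, plot the difference against intensity, and measure the recovery time. The slow rise and lingering decay fit melanopsin, and I will report them that way. I will write "melanopsin-driven," since separating intrinsic responses from those relayed through gap junctions would take further evidence, such as staining and tracer coupling.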